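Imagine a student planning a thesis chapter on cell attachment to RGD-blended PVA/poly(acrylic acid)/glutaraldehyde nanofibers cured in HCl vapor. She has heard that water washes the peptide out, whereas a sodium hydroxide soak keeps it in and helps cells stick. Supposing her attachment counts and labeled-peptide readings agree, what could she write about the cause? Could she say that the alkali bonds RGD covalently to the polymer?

Begin with what produces a count. A cell may be present because it grips peptide, because it grips the underlying surface, or because it has simply settled. Each part of the method follows from separating these contributions.

First, the peptide contribution requires retention. In water, blended peptide leaves over about a day, and cells clump or detach although the fibers persist. Soaking in NaOH retains it, so NaOH must be the first bath.

She should therefore stir 100 µg/mL RGD into 10% w/v PVA and 0.2% w/v poly(acrylic acid) at 85 °C for 12 hours, cool to 25 °C, add glutaraldehyde to 2%, and spin. After 40 seconds at 60 °C and 2 minutes in HCl vapor, the membranes go into room-temperature 1 M NaOH for 12 hours. Medium washes follow until the pH stays normal.

Second, settled cells can obscure differences in grip. She removes them a few hours after seeding by shaking at 50 rpm for 10 minutes, then measures those left.

Third, alkali might alter the surface itself. She thus needs peptide and plain membranes, each soaked in NaOH or water and washed to matching pH. The relevant quantity is:

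(peptide with NaOH − peptide with water) − (plain with NaOH − plain with water).

Equal gains cancel, pointing to a surface effect. A gain found only with peptide plus NaOH shows that the method works.

Fourth, the label tracks retention directly. She can expect labeled RGD to remain through another day in water after treatment and drying, while a claim about medium or weeks needs its own measurement.

None of these quantities identifies a bond, since chemically attached and physically held peptide could give identical readings. She should leave out "covalently" and, given the expected readings, write: "NaOH treatment improved adhesion by retaining RGD in the membrane. The mechanism of retention is unknown."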